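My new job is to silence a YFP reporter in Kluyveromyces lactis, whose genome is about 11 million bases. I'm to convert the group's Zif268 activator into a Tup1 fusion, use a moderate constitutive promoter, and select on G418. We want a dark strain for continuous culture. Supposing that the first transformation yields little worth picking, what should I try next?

I'd be attaching a gene silencer to something that recognises very little sequence. Any sizeable genome offers such a protein many accidental footholds, and one beside a vital gene might stop growth. Nine bases should occur some 80 times here. So I could waste weeks improving a transformation method when the transformants simply can't grow.

In S. cerevisiae, Zif268–Tup1 cripples growth although Zif268 activators are tolerated, probably through stray repression, whereas TetR–Tup1 cells grow normally. For K. lactis that's only a suspicion. Lowering expression is unproven even in baker's yeast.

My next construct will be TetR, an SV40 nuclear localisation linker, then Tup1, with four tet operators in the reporter's promoter. I'll transform it beside the Zif268 version and an empty vector. If Zif268 is the trouble, only its plate should lag. Then I'll check that the TetR cells really are dark.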